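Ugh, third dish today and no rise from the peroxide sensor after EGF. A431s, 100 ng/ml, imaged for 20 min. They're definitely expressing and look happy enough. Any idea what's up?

My best bet is that the EGF signal is too small or local for your sensor to pick up, especially if it's an older HyPer or HyPerRed spread through the cytosol. Your dose and time window should be ample.

Before using another dish, add 100 µM freshly diluted peroxide to the one on the stage. You should see a clear rise within a couple of minutes. If you do, work through the first three possibilities below. If you don't, go straight to the fourth.

1. The response is below detection. Peroxiredoxins consume peroxide close to where it's made, so a whole-cell average can stay flat. Try reanalyzing today's movies using regions at the cell edge, with ratios if available, because EGF makes A431s ruffle and round up. The better fix is HyPer7, ideally targeted to the plasma membrane.
2. The cells are already stimulated. If you haven't been starving them, serum can raise basal signaling enough to mask the response. Use 0 to 0.5% serum overnight, or at least four hours without serum, and image without it too.
3. The EGF has lost activity. Suspect this if all three dishes got the same aliquot and none showed ruffling. Use a fresh aliquot diluted with 0.1% BSA, and add it in a generous volume of warm medium so it mixes. Phospho-EGFR or phospho-ERK at five minutes will confirm activity.
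4. The sensor is already oxidized or the channels are wrong. Try 1 to 5 mM DTT on a fresh dish. A substantial fall suggests prior oxidation, so reduce illumination and use riboflavin-free buffer. For green HyPers, check that you're dividing the 490 nm excitation signal by the 405 to 420 nm one.

I'd starve cells tonight and try fresh EGF tomorrow. If that stays flat with working controls, pretreat with about 1 µM auranofin for 30 minutes to slow thioredoxin-dependent reduction and help reveal a small response, alongside an auranofin-only dish.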